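A materials chemist would naturally assume that if bare nanotubes withstand a given heat, whatever burns off coated tubes at that heat must be coating. But polyamine-coated tubes probably burn along with their polymer, so the lost weight exaggerates it.

A biologist may equally assume that whatever pellets from a mild mitochondrial extract is aggregated. Some of it disperses readily, however, and might just be incompletely dissolved membrane. Each has given a mixture the name of one ingredient.

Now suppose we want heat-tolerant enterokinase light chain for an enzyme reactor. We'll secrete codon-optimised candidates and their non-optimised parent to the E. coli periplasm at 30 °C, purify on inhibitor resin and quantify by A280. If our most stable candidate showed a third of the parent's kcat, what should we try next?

Our absorbance corresponds to the lost weight and the pellet, and any misfolded protease is the unintended ingredient. It would enlarge the enzyme count and depress kcat, so we might discard a good candidate as having traded speed for stability.

Codon usage and expression temperature can produce a gap this large in identical enterokinase proteins, probably through folding, and inhibitor resin doesn't remove it. So next we move the mutations into the parent's gene. We express both at one temperature, prepare each independently several times, and divide Vmax by titrated active sites where we can. If a deficit remains, we remake both at a second temperature and see whether their ratio holds.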